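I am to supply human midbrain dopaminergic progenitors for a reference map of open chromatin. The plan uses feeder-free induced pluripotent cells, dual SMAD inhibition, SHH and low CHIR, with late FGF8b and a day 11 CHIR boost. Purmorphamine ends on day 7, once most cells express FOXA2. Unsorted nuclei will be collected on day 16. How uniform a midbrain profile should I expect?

I notice that a treatment ends on an intermediate signal, whereas the map is supposed to describe the finished state. Intermediate signals can look perfect when something further along has failed. In nerve terminals, two fusion proteins still give a fluorescence signal of association after their third partner is cut and release is blocked, probably because the two can pair without it.

My reassuring signal would be FOXA2, and the thing left untested would be midbrain identity, including EN1. I could be pooling many EN1-negative nuclei with the ones I want. Midbrain-specific sites might then look weakly open, and I would publish a mixture as the reference.

So I cannot take FOXA2 as permission to stop Hedgehog stimulation. Continued purmorphamine can substantially increase EN1-positive cells with no change in FOXA2, LMX1A or OTX2 percentages, though the mechanism is untested and my line may differ. Before making libraries, I will compare day 7 withdrawal against 2 µM from day 1 to day 16 in three differentiations, changing nothing else. I will use whichever consistently gives the larger EN1/LMX1A double-positive fraction with FOXA2 and OTX2 intact.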